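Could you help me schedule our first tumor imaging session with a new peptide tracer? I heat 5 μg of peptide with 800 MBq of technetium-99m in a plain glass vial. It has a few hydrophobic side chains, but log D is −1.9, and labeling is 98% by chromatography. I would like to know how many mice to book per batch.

Book for under 160 MBq, before decay, until you measure recovery. Plain glass can retain over 80% of such a peptide despite its log D, and chromatography misses this. Evidence is limited, so check yours. Label 5, 15 and 30 μg in silanized vials alongside an untreated control. Assay the liquid and emptied vials, then divide decay-corrected withdrawn activity by starting activity. Choose among the masses that recover well by biodistribution. Modest carrier need not hurt your images, because tumor uptake can peak at intermediate molar activity.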